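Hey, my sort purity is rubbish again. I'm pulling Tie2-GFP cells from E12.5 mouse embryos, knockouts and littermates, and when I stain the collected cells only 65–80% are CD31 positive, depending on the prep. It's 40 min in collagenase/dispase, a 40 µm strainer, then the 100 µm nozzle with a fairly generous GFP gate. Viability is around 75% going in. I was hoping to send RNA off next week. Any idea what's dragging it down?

My best bet is the generous gate admitting autofluorescent cells, dying cells and doublets. Set it against a GFP-negative embryo, plotting GFP against PE to exclude the autofluorescent diagonal. Add DAPI and singlet gates, and use purity mode.

Rerun some sorted cells with CD31, CD45 and CD41 staining. GFP-negative contaminants implicate the sort. GFP-positive cells carrying CD45 or CD41 are blood lineage, so gate them out. Bright GFP cells lacking all three suggest dispase has clipped CD31, so try 20 to 30 minutes in collagenase with DNase, which may also improve viability.

For next week, stain beforehand and sort live GFP/CD31 double positives lacking CD45, CD41 and Ter119. Confirm over 90% purity in both genotypes, then collect into lysis buffer.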